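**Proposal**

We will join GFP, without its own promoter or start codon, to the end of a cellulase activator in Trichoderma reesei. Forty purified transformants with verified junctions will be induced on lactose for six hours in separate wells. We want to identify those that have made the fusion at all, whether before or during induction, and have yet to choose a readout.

**Review**

Microscopy is the natural choice, though it means reading a persistent tag hours after synthesis. Such tags can remain when their carriers are gone. In this fungus, GFP can survive an activator's degradation and apparently stay in the nucleus, so claims about the factor's amount or continued presence require time-matched blots separating fusion from free GFP.

Some breakdown may well occur here. However, the authors ask only whether the fusion was made. Their GFP is produced as part of it, and separate wells keep each signal with its own strain. Even a completely detached tag therefore gives the correct answer.

I recommend ordinary fluorescence imaging, with no blot. Examine each transformant at identical settings beside the untagged parent, and score those with clear nuclear fluorescence above that background as having made the fusion.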